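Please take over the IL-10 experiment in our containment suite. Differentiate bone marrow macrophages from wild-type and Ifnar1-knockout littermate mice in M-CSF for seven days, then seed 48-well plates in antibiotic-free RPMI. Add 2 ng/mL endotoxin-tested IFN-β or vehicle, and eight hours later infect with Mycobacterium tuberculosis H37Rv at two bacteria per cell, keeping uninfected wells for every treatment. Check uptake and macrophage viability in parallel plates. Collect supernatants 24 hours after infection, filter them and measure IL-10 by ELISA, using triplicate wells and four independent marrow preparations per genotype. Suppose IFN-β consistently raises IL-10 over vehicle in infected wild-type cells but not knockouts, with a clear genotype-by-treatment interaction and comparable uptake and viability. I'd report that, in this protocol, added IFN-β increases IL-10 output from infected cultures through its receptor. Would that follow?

Tracing a wild-type macrophage through this schedule, I expect it to sense IFN-β within minutes and to have an established interferon response when the bacteria arrive eight hours later. It then detects mycobacterial ligands and secretes IL-10 over the following day. Could the interferon signal have faded by collection? It might, through feedback or a medium change at infection, but the supernatant holds what accumulated, and an effect of priming would still be an effect of added IFN-β.

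The infected cell also makes its own type I interferon, which a knockout cannot sense. The genotypes may therefore start from different baselines. However, each is compared with its own vehicle control, and the interaction tests whether the response to the addition differs. If added IFN-β amplifies endogenous interferon or works through another induced mediator, the effect still depends on the receptor. Your wording does not claim direct action on the IL-10 gene.

Next I consider whether treated cells simply take up more bacteria or survive differently, since interferon can promote the death of infected macrophages. Comparable uptake and viability argue against both, and a day at this modest dose leaves little time for bacterial numbers to diverge. Endotoxin is an unlikely explanation because the protein is tested, and the uninfected wells show whether it induces IL-10 alone. Filtration could remove some cytokine, but identical handling should not create an increase confined to treated wild-type cultures. The macrophages may also consume some IL-10, so the ELISA measures net accumulation, which is a fair meaning of output from a culture.

I would go ahead as planned and, given those results, report the conclusion as you have written it. The cells are infected and comparably viable during the period being measured, and the claim is limited to this protocol. I am quite confident that the risk of misleading anyone is low when you say that added IFN-β increases IL-10 output from infected cultures through its receptor.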